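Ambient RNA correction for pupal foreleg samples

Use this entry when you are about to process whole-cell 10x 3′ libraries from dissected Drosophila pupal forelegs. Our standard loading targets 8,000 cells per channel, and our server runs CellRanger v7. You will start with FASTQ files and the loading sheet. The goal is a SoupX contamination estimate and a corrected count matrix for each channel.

1. **Run CellRanger with default settings and plot log UMIs per called barcode.** Expect more than 8,000 calls and two peaks. Do not correct counts yet, because surplus low-UMI barcodes can raise SoupX's estimate, and an overestimate strips out too many counts.

2. **Run SoupX on the default calls and on the top 8,000, 9,600 and 11,200 barcodes.** This reveals whether the surplus matters in your channel. The cell count alone cannot tell you, since barcodes passing basic quality filters can outnumber the target by roughly a third.

3. **Choose a route from the pattern.** Skip the cap if the estimates are low and steady, remembering that whole cells usually give 0–10%. If all are high, investigate real contamination or marker choice. If they descend to a plateau, consider a cap.

4. **Examine the low-peak barcodes for distinct markers, whichever route you take.** A cap could discard real RNA-poor cells, so a smaller estimate is not enough to justify one. If the barcodes you would lose have their own markers, first try retaining them and estimating from confident cells only.

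5. **If the estimate fell and there are no such markers, rerun `cellranger count` with `--force-cells=9600`.** Our working margin of 20% leaves room for recovery above target.

6. **Plot the histogram again.** The low peak should be reduced but present, so that you can still see where to cut. If it is missing, try 11,200.

7. **Run SoupX on the final calls.** An affected channel should now give a stable, more plausible estimate to use for correction.

8. **Remove the remaining low peak with a UMI threshold.** The trough is a convenient choice. Locate it afresh each time, since UMI distributions differ among libraries.

9. **Drop cells with under 450 genes or over 10% mitochondrial reads.** A UMI cutoff can let poor cells through. Save the resulting matrix with its cap, threshold and estimate.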